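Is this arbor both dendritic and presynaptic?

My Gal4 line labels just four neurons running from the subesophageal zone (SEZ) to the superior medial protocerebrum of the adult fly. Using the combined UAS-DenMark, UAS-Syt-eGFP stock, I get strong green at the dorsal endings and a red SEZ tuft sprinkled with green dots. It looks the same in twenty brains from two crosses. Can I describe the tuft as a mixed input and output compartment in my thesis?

Green SEZ staining can come from that reporter stock itself, whichever driver you use, so twenty matching brains cannot establish output. This is only thinly documented, but you can check it by crossing the stock to flies without Gal4. Stain and image those offspring with your samples, using identical settings. Accept only dots that clearly exceed the controls and follow your neurons' separately mapped branches in single sections.

Until then, write that the labeling suggests SEZ input and protocerebral output, and that the SEZ dots were left uninterpreted because of possible reporter background.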